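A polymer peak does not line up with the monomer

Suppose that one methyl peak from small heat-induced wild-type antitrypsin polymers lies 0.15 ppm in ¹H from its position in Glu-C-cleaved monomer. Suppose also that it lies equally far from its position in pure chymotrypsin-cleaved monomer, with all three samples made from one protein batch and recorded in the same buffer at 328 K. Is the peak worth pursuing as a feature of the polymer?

Yes, it is. The familiar false lead in this experiment arises when Glu-C-cleaved protein is the only reference. Cleavage at P5–P4 alters methyl shifts around the base of sheet A by amounts comparable to this one, and those alterations are easily misread as contacts or strain. They disappear on comparison with monomer cleaved at P1–P1′ by chymotrypsin.

Here the displacement survives that very comparison. The chymotrypsin sample has no P5–P4 cut, so that cut cannot be the explanation, however it exerts its effect. The reference is also pure and matched in protein, buffer and temperature. No further digest is needed, and the ordinary follow-up applies.

1. Identify the methyl group. Existing assignments will serve, or you can assign undeuterated Glu-C-cleaved protein at 321 K. Carry assignments across using spectra acquired under the same conditions, securing peaks that agree within 0.05 ppm in ¹H first.
2. Confirm the identity of the displaced peak. It falls outside that window, so proximity alone is insufficient. If several candidates remain, a conservative substitution can distinguish them.
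3. Quote the displacement from the chymotrypsin-cleaved monomer, along with the uncertainty in peak position.
4. Locate the residue on a loop-inserted structure and examine neighbouring methyls for smaller movements or broadening. A location near the base of sheet A does not disqualify it in this case.
5. Frame a structural proposal. The shift shows that the methyl's environment differs in the polymer, which could reflect either a neighbouring subunit or a local adjustment to the linkage.
6. Choose an independent test of that proposal, such as mutating a suspected contact or measuring paramagnetic relaxation between subunits.

Log the peak as a polymer-associated shift and begin the follow-up with the samples already in hand.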